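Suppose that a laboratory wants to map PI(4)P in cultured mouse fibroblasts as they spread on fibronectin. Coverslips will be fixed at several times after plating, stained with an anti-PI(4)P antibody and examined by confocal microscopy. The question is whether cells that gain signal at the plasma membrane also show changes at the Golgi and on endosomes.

This question requires all three pools to be visible in one cell. In cultured human cells, antibodies reveal the plasma membrane in saponin or the Golgi in digitonin, each time missing the other. Choose instead purified, dye-labelled SNAP-P4C, a PI(4)P-binding probe, and adopt its whole recipe, since the conditions may contribute to its wider coverage.

Fix for 20 minutes at room temperature with 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C. Rinse, quench with ammonium chloride and chill. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA in PIPES buffer. Wash cold and post-fix with 2% paraformaldehyde.

Detection of all three pools is established in HeLa cells, so look for each in the fibroblasts, with a Golgi marker included. Against vehicle, GSK-A1 should lower plasma membrane signal and PI4KIIIβ-IN-10 should lower Golgi signal, each given separately at 100 nM for 30 minutes before fixation. Once the pools are confirmed, use this single stain at every spreading time and image them together.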